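Bleaching around leaf veins is meant to report how well a silencing RNA, made in those veins, moves from cell to cell. However, plants with defective connecting channels can still bleach, probably because the RNA also travels in sap and through a less affected kind of channel.

Microscopists judge the assembly of lamins, which form a scaffold inside the nucleus, by their position at its edge. But many lamins also carry a fatty tether to the membrane. This can keep a poorly assembling mutant in place, so that it passes for normal.

Each signal has two sources, and outlives damage to one.

Worked case

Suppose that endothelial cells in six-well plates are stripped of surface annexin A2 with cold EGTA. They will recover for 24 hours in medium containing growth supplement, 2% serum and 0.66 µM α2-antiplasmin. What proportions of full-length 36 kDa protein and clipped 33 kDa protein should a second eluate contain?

Here too a single route is closed, and any other leading to the same signal will sustain it. Inhibiting plasmin resembles damaging the channels or the scaffold. In place of the sap or tether stands a chymotrypsin-like activity, probably supplied by serum even at 2%. Exact proportions cannot be predicted, but expect a weaker, sharper 33 kDa band. Attributing it to uninhibited plasmin would be a mistake, and the 36 kDa band will understate the surface pool.

The two proteases make fragments of almost equal size, and either keeps cutting when the other is blocked. Add 30 µM fresh chymostatin with the α2-antiplasmin from the start of recovery, keeping untreated and single-inhibitor controls. With both present, a C-terminal antibody should show only very faint signal below 36 kDa.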